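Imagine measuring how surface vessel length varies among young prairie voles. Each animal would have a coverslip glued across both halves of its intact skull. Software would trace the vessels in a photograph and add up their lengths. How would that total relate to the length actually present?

With evenly distributed vessels, traced length ≈ resolvable length × (1 − obscured fraction). Uneven windows therefore mimic biological variation, so minimize that fraction.

In mice, coverslipping one wet coat of cyanoacrylate or Metabond-like methacrylate obscures patches permanently, while UV-cured NOA61 obscures less and reveals more vessels. Anticipate this in voles, but compare adhesives on surplus cadavers and confirm in life, as even mouse results vary by lab. Thin coats might also suffice.

Cured bubbles add to the hidden fraction too. Begin with NOA61, removing them under magnification before curing with the eyes shielded.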